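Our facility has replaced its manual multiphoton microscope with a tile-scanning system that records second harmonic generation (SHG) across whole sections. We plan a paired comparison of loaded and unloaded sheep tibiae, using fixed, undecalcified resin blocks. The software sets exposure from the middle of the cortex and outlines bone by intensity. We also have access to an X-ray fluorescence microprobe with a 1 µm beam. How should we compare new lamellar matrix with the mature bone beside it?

Identify the two regions by registering each SHG mosaic to a calcium map of the identical section. Expect deep osteoid to be the brighter region despite its scarcity of fibrils. Its collagen appears to be ordered enough to generate SHG, and mineral may attenuate the signal from bone. Your software would count this band as bone and push the mineralization front outward by its width, often around 8 µm.

1. Cut 4 µm sections and leave them unstained. Excite at 910 nm and collect at 450–460 nm. Set the gain manually on osteoid to prevent saturation, and keep each compared pair of regions within one tile.

2. Take those same sections to the microprobe and map calcium and phosphorus. Serial sections differ too much to substitute.

3. Align the maps on osteocyte lacunae, never on tissue outlines. Iron helps locate marrow, and zinc tracks mineral. Provisionally assign the adjoining SHG-positive band with little or no mineral to deep osteoid. Some forming surfaces will lack it.

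4. Rotate crossed polarizers to look for birefringent bands continuous with the bone lamellae. Superficial osteoid is disordered and lacks birefringence. Goldner trichrome on adjacent sections may show the deep layer red and fibrillar regions blue-green.

5. Compute (osteoid intensity − background)/(bone intensity − background) where lamellar orientations match. Use the calcium profile to set apart the mineralization gradient, which spans about 10 µm. Expect ratios above one, and compare limbs within each sheep.

6. Assess fibrils separately by transmission electron microscopy or small-angle X-ray scattering. Look for sparse fibrils, or oriented scattering without the 67 nm reflection. A missing reflection alone is inconclusive because mineral strengthens it.

Evidence for the ordering is sparse, so establish the ratio in your own animals. You can probe the unproven role of mineral by decalcifying a section and imaging it again. Do not assume this ordering for woven bone, superficial osteoid, thick specimens or decalcified tissue.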